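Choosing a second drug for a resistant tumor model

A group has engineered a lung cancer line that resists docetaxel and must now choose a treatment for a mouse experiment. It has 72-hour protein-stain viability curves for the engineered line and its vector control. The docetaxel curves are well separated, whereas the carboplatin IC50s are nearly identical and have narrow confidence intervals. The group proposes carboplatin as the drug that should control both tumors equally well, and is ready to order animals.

This choice rests on an early negative result, which should be tested with a longer exposure before any mice are ordered. Carboplatin curves can coincide at three days and lie severalfold apart at five. The probable reason is that DNA adducts form slowly and fatally injured cells linger, contributing protein to the signal. Narrow intervals measure only precision, and the docetaxel result says nothing about how long carboplatin needs.

First, run 72-hour and 120-hour exposures together, using both lines in at least three independent experiments. This is the step that matters most.

Second, seed so that untreated cells are still growing at the end, starting with 2,500 to 5,000 per well in 96-well plates. Fix one additional plate when the drug goes on.

Third, include lower doses, because the IC50 usually drops as exposure lengthens.

Fourth, express each signal relative to untreated wells of the same line and time. Calculate IC50(engineered)/IC50(control) within each experiment, find the mean and confidence interval of the log ratios, and transform back.

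Fifth, ask whether unequal growth accounts for any late separation. Compare the lines using GR = 2^[log(T/T0)/log(U/T0)] − 1, where T is the treated signal, U the untreated signal and T0 the signal at dosing. A gap that vanishes on this scale points to growth rate.

Sixth, confirm a ratio that changes with time by another endpoint, such as late PARP and caspase-3 cleavage. Colony formation after washout tests lasting survival, while washing out at 72 hours and reading at 120 helps distinguish longer exposure from later measurement.

Quote each ratio with its duration. Confirmed late resistance undermines the proposed mouse design, whereas continued overlap supports it for the durations tested. Evidence for masking is thin, its mechanism is unproven, and five days will not suit every line. Some carboplatin differences are already plain at three.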